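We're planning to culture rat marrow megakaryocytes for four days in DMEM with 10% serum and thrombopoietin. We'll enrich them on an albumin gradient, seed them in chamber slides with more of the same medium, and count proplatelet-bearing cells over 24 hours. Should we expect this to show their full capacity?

Your assay inherits its medium from the growth stage. Wherever cells must linger in one phase to complete their development, continued prompting to cycle may keep some from finishing.

Mouse megakaryocytes make proplatelets almost only in G1. If rat cells behave similarly, serum could depress your count and make them seem poor producers. That is only a suspicion, since even the mouse results differ between labs.

In mouse cultures, maturing in serum and withdrawing it right after enrichment can increase formation, apparently by arrest in G1, even without the hirudin that marrow cells normally need. To find out for rats, split three or more independent preparations after a gentle serum-free wash. Resuspend immediately in either warm, serum-free DMEM or complete medium, with matching thrombopoietin, and compare percentages, absolute counts and survival over 24 hours.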